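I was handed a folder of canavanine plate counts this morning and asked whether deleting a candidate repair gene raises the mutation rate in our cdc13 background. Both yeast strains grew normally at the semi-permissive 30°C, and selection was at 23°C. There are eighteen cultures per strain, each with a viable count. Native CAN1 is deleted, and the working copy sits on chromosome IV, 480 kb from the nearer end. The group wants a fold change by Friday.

A quick ratio of mean frequencies would get the fold change wrong, because one early mutation can fill a culture with resistant descendants. I need rates and medians.

Does the cdc13 background call for anything more? It would if the reporter were within several tens of kilobases of a telomere. There, a healthy-looking population can hide cells with long, mutable single-stranded tracts, enough to lift the rate around fourfold at 50 kb. But that effect is expected to run out near 90 kb, and our copy is 480 kb in. Even allowing for differences among alleles and arms, it is far out of reach. I have no reason to build a distance series or adjust for resection.

I will do the ordinary analysis. For each culture, I will calculate the resistant frequency f and total viable cells N, correcting for dilution, and solve μ = f/ln(Nμ) numerically. Then I will report each strain's median with its 95% confidence interval, along with the ratio of the medians. If the difference is twofold or smaller, I will ask for more cultures.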